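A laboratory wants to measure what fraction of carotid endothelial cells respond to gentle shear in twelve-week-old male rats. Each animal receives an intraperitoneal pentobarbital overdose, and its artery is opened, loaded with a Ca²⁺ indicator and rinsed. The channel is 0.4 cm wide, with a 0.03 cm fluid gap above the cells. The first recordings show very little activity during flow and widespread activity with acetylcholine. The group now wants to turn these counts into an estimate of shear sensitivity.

Start with what produces a count. Shear seems to make endothelium release its own acetylcholine, which then raises Ca²⁺. A cell therefore scores only if shear reaches the tissue, the release step works, and the cell can generate a visible signal.

Applied acetylcholine tests only the last condition. Anything that blocks an earlier one leaves apparently healthy tissue that ignores flow.

Some pentobarbital formulations produce exactly this pattern. Pentoject can silence nearly every cell's flow response, whereas Euthatal at the same dose spares it. Suppression outlasts dissection, loading and rinsing, and giving every group the same product may silence them all. These counts therefore cannot yet be read as shear sensitivity. The drug must be avoided or checked against flow itself, which leads to this procedure.

1. Use rising CO₂ at the locally approved fill rate. Confirm death by an approved method that spares the neck, such as femoral exsanguination.
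2. Record the method and all drugs, including any pentobarbital's brand, manufacturer, batch and excipients.
3. If pentobarbital is required, first compare flow responses after that product and after CO₂ in a few rats. Repeat whenever the product changes.
4. Prepare fresh physiological saline with 5 mM glucose and 2 mM pyruvate. Without pyruvate, expect peaks about a quarter smaller.
5. Apply 2–2.5 dyn/cm² without agonist. Shear equals 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and width w and gap h in cm. Here, 0.007 poise and 0.02 cm³/s give about 2.3 dyn/cm². Nearly all cells should respond, repeatably at 20-minute intervals.
6. Apply 100 nM acetylcholine separately and report both percentages. Failure of both suggests damage or poor loading. If flow alone fails, verify perfusion and suspect the euthanasia agent.

The evidence is limited to one laboratory and young adult male rat carotids. Excipients are an unproven explanation for the brand difference, so other products need the check in step 3.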